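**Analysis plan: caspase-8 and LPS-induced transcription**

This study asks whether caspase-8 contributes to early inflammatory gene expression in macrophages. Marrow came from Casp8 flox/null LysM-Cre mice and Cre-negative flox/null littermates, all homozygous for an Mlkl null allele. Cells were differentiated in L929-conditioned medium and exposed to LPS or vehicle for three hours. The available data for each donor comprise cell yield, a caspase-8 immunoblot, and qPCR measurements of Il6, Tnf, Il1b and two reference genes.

Macrophage data describe only cells whose progenitors survived differentiation. Where necroptosis is functional, early caspase-8 loss in flox/null marrow may kill progenitors and enrich for undeleted cells. Such work calls for trying flox/flox LysM-Cre donors with 100 ng/mL recombinant M-CSF and verifying deletion, since that approach has a mixed record across laboratories.

Every donor here lacks MLKL, which executes necroptosis, so that route of selection is closed. The existing cultures will be analyzed conventionally.

Immunoblots will be reviewed as routine confirmation of knockout, and yields will be tabulated. For each transcript, ΔCt will equal the target Ct minus the mean reference Ct, after averaging technical replicates. A mixed model will fit ΔCt to genotype, treatment and their interaction, with a random intercept for donor. The interaction tests whether caspase-8 loss alters induction. It will be reported as a fold difference, 2^(−interaction), with a 95% confidence interval and Holm-adjusted P values across the three genes. Conclusions will apply to MLKL-deficient macrophages.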